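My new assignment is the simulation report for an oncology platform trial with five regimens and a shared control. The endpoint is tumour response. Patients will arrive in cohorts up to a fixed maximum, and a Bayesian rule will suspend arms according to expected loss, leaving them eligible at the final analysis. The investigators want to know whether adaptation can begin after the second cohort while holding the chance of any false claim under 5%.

I could report the error of a nonadaptive six-arm trial with the same maximum and final rule, but that describes a different procedure. Dropping by expected loss is known to raise familywise error in one simulated three-arm Bayesian design despite those things matching. With six arms, I know neither the direction nor the size of any change.

So I will first check that the nonadaptive version has type I error under 5% and type II error under 20%, adjusting size or margin if necessary. Then I will set every regimen's response rate equal to control and run 5,000 or more trials with suspension starting after cohort two. My estimate is the number of runs with any false winner divided by all runs.

If it is too high, I will postpone the first look by a cohort, hold the maximum constant and rerun, continuing until it passes. I will then confirm power and validate with new random seeds. The investigators get their second-cohort look only if it clears these checks.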